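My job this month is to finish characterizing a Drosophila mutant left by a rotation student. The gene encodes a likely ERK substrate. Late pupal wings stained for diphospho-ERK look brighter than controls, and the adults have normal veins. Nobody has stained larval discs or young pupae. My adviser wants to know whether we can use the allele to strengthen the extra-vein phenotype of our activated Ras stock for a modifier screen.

I cannot promise enhancement from a stain taken after veins are specified. The worm germline shows why. There, rskn-1 loss adds phospho-ERK in the gonad loop but suppresses activated Ras and enhances weak ERK mutants. The Ras oocyte defect is linked to an earlier region, early pachytene. My substrate might likewise relay signal while supplying feedback, though that is only a hypothesis.

I will stain discs and young pupal wings, mixing marked controls with mutants in one tube and setting exposure on the controls. Vein and intervein cells get separate scores.

The deciding experiment is to cross the allele into both activated Ras and a weak allele of rolled, the fly ERK gene, at matched temperatures. Fewer extra veins with Ras and more vein loss with rolled would mean my mutant lowers output. The converse would support our screen plan. An ERK target reporter will provide a cross-check.

Any phosphatase control needs checking in this tissue too, given that worm labs still dispute which way lip-1 loss moves germline signaling.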